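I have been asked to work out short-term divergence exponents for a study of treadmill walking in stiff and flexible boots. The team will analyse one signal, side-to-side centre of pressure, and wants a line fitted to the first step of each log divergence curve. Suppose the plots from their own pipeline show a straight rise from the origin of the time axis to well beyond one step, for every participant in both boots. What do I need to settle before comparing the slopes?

My first thought is whether one step covers the right part of the curve. A fixed window misleads when signals finish their rapid rise at different times, so that the fit passes the bend for one and stops short for another. Borrowing a window without looking at the curves carries the same risk.

Here, though, I have one signal, and its rise stays straight beyond one step in every trial. Making the window a little longer or shorter would give essentially the same slope. I will fit from 0 to 0.5 stride and compare the boots as requested.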